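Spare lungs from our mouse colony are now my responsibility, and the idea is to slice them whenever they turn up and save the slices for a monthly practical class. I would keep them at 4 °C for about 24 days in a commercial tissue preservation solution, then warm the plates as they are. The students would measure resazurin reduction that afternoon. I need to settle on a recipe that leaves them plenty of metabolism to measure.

Complete TiProtec is the obvious candidate. However, in human peritumor lung punches kept cold for three to four weeks and rewarmed in that solution, its iron chelators lower resazurin (Alamar Blue) readings. For mouse lung I should treat that as a possibility. Chelators protect many cell types from cold injury, so dropping them blindly could cost me too.

A live/dead stain won't decide it, since slices can stain alike while differing severalfold in metabolism.

I'll rest slices from one mouse overnight, read their baselines and divide them into three sets of triplicates. One set gets TiProtec lacking both deferoxamine and LK 614, one gets the complete solution, and one gets the complete solution with a washout before warming. After 24 days at 4 °C and 3 h at 37 °C, I'll assay at the time the students would, dividing each blank-subtracted reading by its baseline.

If mouse behaves like human, the chelator-free set will beat the complete one. I'll stock the class using the most active condition, and keep the chelators if the sets come out similar.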